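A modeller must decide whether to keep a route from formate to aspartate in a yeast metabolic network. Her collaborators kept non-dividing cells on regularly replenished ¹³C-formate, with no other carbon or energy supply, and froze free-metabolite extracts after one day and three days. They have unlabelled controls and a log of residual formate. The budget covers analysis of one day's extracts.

The usual choice is day three, but this assumes that free pools store label. With labelled inflow a and unlabelled inflow b from biomass, turnover drives enrichment towards a/(a + b). Cells on formate alone probably starve despite refeeding, so a shrinks and enrichment falls. A working route could therefore be deleted.

Analyse the 24-hour extracts, checking in the log that formate was still being consumed. Keep the route if aspartate's M+0 fraction falls below controls by more than error and scatter. This timing is only roughly established, so save the later extracts to check it.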